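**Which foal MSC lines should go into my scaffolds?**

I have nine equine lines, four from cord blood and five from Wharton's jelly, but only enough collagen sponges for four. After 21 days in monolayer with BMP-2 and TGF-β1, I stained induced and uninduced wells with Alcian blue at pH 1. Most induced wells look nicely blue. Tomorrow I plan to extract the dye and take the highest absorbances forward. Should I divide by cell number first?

**Best answer:** Get those plates under a microscope before you extract anything. Lines that make little cartilage in 3D can turn about as blue as good ones, but their stain is inside the cells. Extraction pools it with deposited matrix, and neither dividing by cell number nor subtracting uninduced wells separates the two.

Code the wells and photograph them at 10× and 20× in brightfield and phase contrast. Call each field unstained, intracellular (blue cell bodies, clear gaps), extracellular (blue between and beyond cells) or mixed. Leave dense clumps unresolved unless their edges show matrix.

Keep only lines whose extracellular staining reproducibly exceeds their controls. To order them, try the fraction of fields with matrix in induced wells minus that in controls. Differences within replicate scatter are ties, and among ties I would favour cord blood. A jelly line that deposits matrix is still a candidate.

That score is unvalidated, so consider giving your fourth slot to a rejected line. After 28 days in sponges, check safranin O, collagen II protein, collagen I and mineralisation.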